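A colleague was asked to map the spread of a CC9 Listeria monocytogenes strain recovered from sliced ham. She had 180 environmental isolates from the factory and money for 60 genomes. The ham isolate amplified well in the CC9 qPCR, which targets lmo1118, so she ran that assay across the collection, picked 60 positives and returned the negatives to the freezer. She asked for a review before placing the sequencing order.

The order should wait, because the freezer may hold matches. Near-identical members of one clone can differ in whether they carry lmo1118, probably because flanking insertion sequences delete it. Amplification of the ham isolate therefore does not guarantee amplification of its relatives. She should exclude an isolate only when it clearly belongs to another clonal complex (CC).

1. List the CCs previously found in the factory, or those common in meat processing if there are no records. Check any existing CC9 genomes for marker loss.

2. Run known positives and negatives for each assay at DNA concentrations similar to the samples. Set each cycle threshold (Ct) cutoff just above the early cluster of true positives. Published cutoffs can admit later signals from the wrong CC, so leave intermediate values unassigned.

3. Keep the clear CC9 positives as candidates.

4. Test the rest for the other CCs, one at a time and commonest first, removing only clear positives.

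5. Confirm that the leftovers are L. monocytogenes and reserve sequencing places for them first. Any matches lacking the marker will be concentrated here.

6. Spread the remaining places over CC9 positives from different rooms and dates. If 60 genomes are too few, sample both groups and report unsequenced candidates as unresolved.

7. Call matches by genome-wide distance to the ham isolate, whatever the qPCR showed.

She can then estimate the fraction of CC9 missed as Uf/(P + Uf), where P counts marker positives, U counts unassigned isolates, and f is the CC9 fraction among sequenced unassigned isolates. Searching the missed isolates' reads for lmo1118 will separate gene loss from PCR failure more reliably than assemblies, which can be poor in this region. She should also sequence a few excluded isolates to verify their assignments.

The screen might miss almost none or as much as a third. Evidence for heavy loss is limited to one clone, so she needs her own estimate.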